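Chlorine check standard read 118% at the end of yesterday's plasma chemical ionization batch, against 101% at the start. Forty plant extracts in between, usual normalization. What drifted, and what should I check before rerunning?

Most likely your reagent ion signal fell as plant residue built up, inflating the normalized result. A 15% drop in the denominator alone gives this shift. To confirm, compare the raw chlorine area and reagent ion intensities in the two checks.

If the reagent ions fell while chlorine held or fell less, flush the column with strong solvent and run blanks. Recovery points to late-eluting matrix, so lengthen the wash. Otherwise, refresh the reagent solution, clean or replace the emitter, and inspect the plasma sampling orifice and MS inlet for deposits.

If raw chlorine rose with steady reagent ions, inject a blank and a fresh standard. A peak in the blank means carryover, calling for a stronger needle wash. A fresh standard near 100% suggests the old vial evaporated. If it also reads high with a clean blank, sensitivity has shifted, so check gas flows and emitter position, then recalibrate.

Before rerunning, get three consecutive checks within your limits, then bracket every ten extracts with a blank and a check. Dilute the extracts if sensitivity allows.

Plot yesterday's reagent signal against injection number too. A sudden step shows where trouble began and may spare the earlier samples, but without a passing check after them, confirm a few by reinjection. If the decline was gradual, rerun all forty.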